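Seeing fewer DNA nanostructures inside cells treated with an endocytosis inhibitor, a hasty reader puts the whole drop down to blocked entry. But such drugs can also reduce attachment to the cell surface, for reasons unknown. Some missing particles never got as far as the door.

The error can run the other way. Fucoidan, used to block macrophages' scavenger receptors, can inexplicably boost uptake of bare polymer particles in serum-free culture, and so may mask the receptors' role with coated ones. These cases share a logic, whatever their mechanisms: a drug changes two things, and we read their sum as one.

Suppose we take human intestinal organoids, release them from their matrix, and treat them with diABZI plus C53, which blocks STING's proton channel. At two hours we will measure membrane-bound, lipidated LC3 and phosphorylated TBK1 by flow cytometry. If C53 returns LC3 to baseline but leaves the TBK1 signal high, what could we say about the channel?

Just as particles must attach before entering, STING must travel through the Golgi before driving most lipidation. In some cell lines, C53 given with agonist stalls it beforehand, in puncta that still switch on TBK1. Our error would thus resemble the first case, an overestimate, and the cytometer couldn't reveal it.

Reports conflict, and for organoids this remains a suspicion, so get out the microscope. Fix samples every 30 minutes for two hours and stain STING with GM130, with and without C53. Use the agonist-only series to find when STING peaks in the Golgi but LC3 puncta haven't formed. Add C53 at that moment, and interpret the cytometry only after confocal images confirm Golgi arrival and departure.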